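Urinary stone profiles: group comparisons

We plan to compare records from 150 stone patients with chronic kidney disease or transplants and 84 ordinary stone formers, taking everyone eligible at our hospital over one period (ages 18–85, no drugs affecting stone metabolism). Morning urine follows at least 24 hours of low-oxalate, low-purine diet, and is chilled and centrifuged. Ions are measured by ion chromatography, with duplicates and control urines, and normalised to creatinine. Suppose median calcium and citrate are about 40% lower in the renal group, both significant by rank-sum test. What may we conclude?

Urinary calcium and citrate reflect what is filtered minus what the tubules reclaim. As kidney function falls, less of each is filtered. Lower calcitriol and higher parathyroid hormone further reduce calcium excretion, while acid retention increases citrate reabsorption. Dividing by creatinine corrects for urine dilution, and both groups share the same diet preparation and assay.

The groups are unmatched, so could age, sex, hypertension or diabetes explain the gap? A factor would need both a large effect and a very uneven distribution. Women have higher citrate-to-creatinine ratios, but even a 50% sex difference combined with a 20-point imbalance would shift the group value by only roughly 10%. Calcium excretion declines somewhat with age, but older or frailer patients also excrete less creatinine, which raises both ratios. Hypertension may lower citrate modestly but tends to raise calcium, and diabetes chiefly lowers urine pH. These could alter the size of the difference, but are unlikely to produce a 40% fall in both ions.

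We may conclude that, at our hospital, stone patients with chronic kidney disease or transplants have substantially lower morning urinary calcium and citrate relative to creatinine than ordinary stone formers, as expected from impaired renal function. This suggests that high urinary calcium is less prominent in their stone risk, and low citrate more so. We will report the medians, interquartile ranges and confidence intervals for the differences, alongside each group's characteristics.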